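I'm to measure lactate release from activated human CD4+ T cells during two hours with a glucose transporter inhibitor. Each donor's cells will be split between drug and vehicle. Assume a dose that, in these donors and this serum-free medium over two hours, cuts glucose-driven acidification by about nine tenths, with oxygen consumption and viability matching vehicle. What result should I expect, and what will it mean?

Most people would worry about donor variation, but each donor supplies their own control.

I am, though, equating a drug's effect with its target's contribution. That fails when a reagent also reaches something else that feeds the readout. Peroxide, used to link two cysteines in an ion channel, can also cut the current through an unpaired one, exaggerating the link's effect. In T cells, WZB117 can reduce respiration from 1 µM although full glycolytic block takes about 100 µM. Not every lab finds this, which is why a dose needs checking against both rates.

My dose already meets that standard, in the same donors and medium and for the same duration. There is no respiratory loss to misassign. I expect lactate release to fall steeply, roughly in step with acidification. I'll make the ordinary paired comparison and read the difference as reduced glycolysis.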